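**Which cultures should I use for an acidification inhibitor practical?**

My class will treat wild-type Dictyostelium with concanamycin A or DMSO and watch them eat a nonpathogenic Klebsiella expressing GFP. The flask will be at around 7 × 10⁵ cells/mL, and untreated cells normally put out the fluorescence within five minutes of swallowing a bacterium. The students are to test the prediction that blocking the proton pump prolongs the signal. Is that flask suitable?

**Accepted answer**

Most people would simply split that young culture between drug and DMSO, and that is the right choice here.

Such rapid controls cause trouble when a treatment is supposed to hasten destruction, since little can be trimmed from a few minutes. For that question, you would let the amoebae reach 2–5 × 10⁶ cells/mL to stretch the baseline toward 17 minutes. Your students predict that the signal will persist, and a brisk control makes persistence easy to see.

Give both halves the same final DMSO concentration and pretreatment time. Collect a small z-stack every 30 seconds, and keep filming for up to two hours to catch late events. Have students start the clock separately for each bacterium as it is engulfed, so that delayed eating is not confused with delayed destruction.

They can then draw Kaplan–Meier plots, censoring anything still bright at its last sighting. If the prediction is right, the inhibitor curve will lie above the DMSO curve. Repeat with independently grown flasks before treating the difference as established.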